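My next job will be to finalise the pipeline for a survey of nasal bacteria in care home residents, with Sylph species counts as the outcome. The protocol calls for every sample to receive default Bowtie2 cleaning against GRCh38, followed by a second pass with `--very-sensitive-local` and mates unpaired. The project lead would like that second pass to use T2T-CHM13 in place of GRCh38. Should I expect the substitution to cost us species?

I do know of a large loss in data like these. Adding a strict pass to default-cleaned nasal reads takes away around two-thirds of the species Sylph reports, while the broad composition hardly changes. If I were being asked to introduce that pass for some residents, or to compare our counts with default-cleaned ones, I would object.

But the strict pass is already in the protocol for everyone. All I am choosing is its reference, and the drop comes with the pass under either genome. I have no reason to expect an appreciable further loss from T2T-CHM13. That holds whether the species that vanish are real inhabitants or mistaken calls, so I needn't resolve that question to make this choice.

The reference does matter for sharing the reads, because even strict GRCh38 filtering can leave enough human material to disclose a resident's sex.

I'll approve the substitution, remove both mates whenever either aligns, and run all samples through the same two passes, listing the settings and references alongside the results.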